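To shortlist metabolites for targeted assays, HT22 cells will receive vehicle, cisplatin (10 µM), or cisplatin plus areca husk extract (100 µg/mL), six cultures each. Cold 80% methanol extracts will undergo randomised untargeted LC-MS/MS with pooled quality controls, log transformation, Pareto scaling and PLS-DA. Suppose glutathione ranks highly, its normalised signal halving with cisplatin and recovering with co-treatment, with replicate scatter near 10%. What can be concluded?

With thousands of features and six cultures per group, PLS-DA can separate groups using noise alone, so a high rank would be weak evidence by itself. Your glutathione result can be judged without the model, though. A halving is about 0.69 on the natural log scale, while 10% scatter with six cultures per group gives a standard error for the difference of roughly 0.06. That is about twelve standard errors, far beyond what searching thousands of features would plausibly produce, and the recovery is similarly large. Overfitting could flatter the score plot, but it cannot create those measured differences.

Glutathione can also oxidise during handling, and its signal can be suppressed by coeluting material. To explain your pattern, either effect would have to remove half the signal specifically in the cisplatin-only samples. Common cold extraction, randomised injections and tight replicates make that unlikely, and the pooled controls will show whether the feature is analytically stable. Cisplatin could also reduce the amount of cell material, but that would lower metabolites broadly and should be largely accounted for in a signal normalised to biomass or total abundance.

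You can conclude that relative glutathione abundance falls by about half with cisplatin and is restored with areca husk co-treatment, which makes it a strong candidate for your shortlist. Take it into a targeted assay of reduced and oxidised glutathione, using authentic standards, thiol trapping at extraction and normalisation to protein or cell number. The pattern is consistent with the extract preserving the glutathione pool, although it does not yet show how that happens or whether it protects the cells.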